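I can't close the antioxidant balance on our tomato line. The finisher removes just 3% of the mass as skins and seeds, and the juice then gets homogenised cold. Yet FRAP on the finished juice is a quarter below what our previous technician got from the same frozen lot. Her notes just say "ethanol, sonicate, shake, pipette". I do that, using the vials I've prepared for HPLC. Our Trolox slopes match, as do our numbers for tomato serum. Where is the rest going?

My best bet is your syringe filter, assuming those HPLC vials hold filtered extract. Her notes mention no filtering or spinning, so she probably pipetted a suspension. Fine pulp carries bound antioxidants that can react in FRAP, and it also scatters light at 593 nm. Serum has almost no pulp, which would explain why you agree there.

Split one fresh extract into shaken, centrifuged and HPLC-filtered portions. Assay them together at the same reaction time, each with a sample blank using reagent without TPTZ. Read the shaken portion's finished reaction both unfiltered and filtered (0.22 μm nylon), doing the same with standards to check for dye binding.

If the shaken portion reproduces her number but blanking removes the gap, her result included haze and nothing is missing. If it stays above both clarified portions after filtering, the activity is in the pulp. In that case, routinely react the shaken extract and filter just before reading, treating standards and blanks alike. If centrifuged reads above HPLC-filtered, suspect adsorption to the membrane, particularly nylon. Switch to PTFE for your HPLC vials and discard the first 0.5 mL, but neither that nor centrifuging will recover the pulp's activity.

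If all three agree, assay the feed, the finisher waste and the juice before and after homogenising, multiplying each result by its mass to locate the loss. Skins and seeds could account for some, but they would need about eleven times the juice's activity per gram to explain it all.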